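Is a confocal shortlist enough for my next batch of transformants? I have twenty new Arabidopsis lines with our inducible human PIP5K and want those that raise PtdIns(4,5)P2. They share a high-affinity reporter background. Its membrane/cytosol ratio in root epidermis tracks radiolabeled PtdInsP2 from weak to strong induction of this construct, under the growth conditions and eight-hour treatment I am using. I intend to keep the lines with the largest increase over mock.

Yes, go ahead with the imaging. Recruitment screens become unreliable when the sensor fails to register the lipid made by the induced enzyme. That can happen with PH(PLC) in Arabidopsis roots, where the probe may remain in the cytosol through a very large increase, making excellent lines appear inactive.

Your reporter, however, already follows directly measured PtdInsP2 with the same kinase, conditions and induction time, across the range you care about. That is the validation a recruitment screen needs, so there is no reason to radiolabel all twenty lines before shortlisting.

Image several induced and mock-treated roots per line, along with the parent. Use the same epidermal zone and acquisition settings throughout, and avoid saturated pixels. Subtract background, calculate membrane/cytosol intensity, and average the cells within each root so that roots serve as your replicates. Divide the induced mean by the mock mean, and keep the lines with the largest reproducible increases and parent-like baselines. Revisit the calibration if you later change the reporter, kinase or treatment.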